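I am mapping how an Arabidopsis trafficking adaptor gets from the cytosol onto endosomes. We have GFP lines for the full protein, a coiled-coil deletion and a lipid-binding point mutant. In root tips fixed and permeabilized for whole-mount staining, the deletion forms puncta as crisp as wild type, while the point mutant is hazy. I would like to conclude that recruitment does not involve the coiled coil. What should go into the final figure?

The figure needs measurements from living roots. Whole-mount processing can remove soluble adaptor, so a deletion that has lost most of its recruitment may still show crisp puncta. Your hazy mutant does not exclude this, since the two could be equally defective in life. Processing can also strip away real binding.

Choose lines with similar, near-native expression and cross in a red endosome marker. Take confocal images that register faint cytosol without saturating puncta. Draw endosome masks from the red channel alone, using one rule throughout. After subtracting background, divide summed GFP inside the masks by summed GFP in the whole cell and multiply by 100. Do this for 20 to 30 cells per construct across independent lines.

Compare each mutant with wild type, whose share may be modest, and with free GFP, which shows how much cytosol overlaps the masks.

Evidence for these artifacts is mixed across proteins, so check every construct both alive and processed. Until then, the coiled coil's role in efficient recruitment is unresolved.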